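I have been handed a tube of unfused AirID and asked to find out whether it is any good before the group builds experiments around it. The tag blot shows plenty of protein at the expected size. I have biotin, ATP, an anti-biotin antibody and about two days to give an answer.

Active unfused AirID leaves no detectable biotin on itself, unlike BioID or TurboID. If I blot it alone, I should expect a blank whether it works or not. Bait fusions can become labelled, but mine has no bait, so I need to supply a target. I will incubate it with biotin, ATP and an AviTag protein of a different size, alongside a no-enzyme tube. Enzyme-dependent signal at the substrate's size will establish catalysis. Evidence for the missing self-band is limited, so I will look there too, without basing my verdict on it.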